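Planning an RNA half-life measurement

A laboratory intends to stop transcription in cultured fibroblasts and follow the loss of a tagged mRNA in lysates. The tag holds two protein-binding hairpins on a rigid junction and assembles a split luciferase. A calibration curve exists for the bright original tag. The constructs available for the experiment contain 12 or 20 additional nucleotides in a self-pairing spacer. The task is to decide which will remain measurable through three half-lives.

A hasty plan would select the construct more likely to be dark at time zero. Multiplying 12 nucleotides by 33 degrees suggests roughly a full turn, but helical twist accrues per base pair, and these inserts provide both strands.

Fold each complete tag, count the pairs added to the original, and allow 33 degrees and 0.28 nm for each. Six pairs give about 200 degrees and 1.7 nm, while ten give 330 degrees and 2.8 nm. Orientation takes priority. A half turn can abolish complementation even with flexible protein linkers, whereas extra distance near a full turn only reduces it. The 20-nucleotide insert is thus the better candidate.

Three half-lives leave one eighth of the RNA, and the original calibration will probably overstate the light it yields. Titrate the chosen construct and confirm that this amount reads above reporter alone. Avoid excess RNA, which separates the reporter halves. Because the angular model is inferred from one scaffold family, confirm the trough and rebound with a series spanning at least 20 added nucleotides.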